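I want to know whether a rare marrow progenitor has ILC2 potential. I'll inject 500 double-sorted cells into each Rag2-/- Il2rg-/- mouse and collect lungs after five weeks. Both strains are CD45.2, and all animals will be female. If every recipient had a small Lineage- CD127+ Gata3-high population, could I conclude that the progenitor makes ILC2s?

Your test counts any signal as success, and nothing marks that signal as coming from the input. In such a design, whatever the recipient already contains becomes a positive result, and can do so reproducibly. Here a few resident cells could award ILC2 potential to a progenitor that has none, in every mouse.

These hosts can keep immature Lineage- CD127+ lung cells, including Gata3-high ones, so your result wouldn't establish donor origin. Labs differ on whether they see them, so measure them in your colony.

The host cells lack ST2 and CD25. Require both markers, and stain untransplanted littermates and wild-type marrow recipients alongside, with matched conditioning. The final gate should be essentially empty in the former and clearly populated in the latter. Double-positive cells well above background would support your claim. Cells with Gata3 alone remain inconclusive until a donor label shows where they came from.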